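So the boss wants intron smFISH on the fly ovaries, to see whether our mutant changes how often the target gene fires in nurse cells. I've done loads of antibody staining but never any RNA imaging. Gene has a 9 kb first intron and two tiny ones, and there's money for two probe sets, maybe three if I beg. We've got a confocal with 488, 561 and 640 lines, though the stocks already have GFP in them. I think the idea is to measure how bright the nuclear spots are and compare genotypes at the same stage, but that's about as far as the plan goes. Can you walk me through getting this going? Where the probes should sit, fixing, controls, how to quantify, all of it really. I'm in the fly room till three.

Buy about 48 repeat-masked 20-mers against the first 2 to 3 kb of the long intron, to catch transcripts early, labelled for 640. Put an exon set in 561 to confirm the sites. A third set, against a control gene's intron in 561, would test specificity in separate samples.

Yeast the females for two days. Working RNase-free, tease ovarioles apart, fix in 4% formaldehyde for 20 minutes, wash in PBS with 0.1% Triton, and leave in 70% ethanol overnight. Hybridise overnight at 37 °C with 125 to 250 nM probe in 2x SSC, 10% formamide and 10% dextran sulfate. Wash twice for 30 minutes in warm SSC/formamide, add DAPI and mount.

Pilot on wild type with no-probe and RNase controls. Then process genotypes together, imaging whole nuclei at 0.3 µm steps with identical, unsaturated settings.

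Nurse cells are polyploid and their chromosomes disperse around stages 5 to 6, so one spot can contain many gene copies. Record spot number and summed, background-subtracted intensity per nucleus, matching stage and cell position and normalising to DAPI. Aim for five females per genotype in each of three experiments, treating flies as replicates.

Brightness alone won't give firing frequency, because larger bursts or slower splicing also raise it. If exon signal at the sites changes in step, altered transcription is likelier. If only the intron changes, suspect processing.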